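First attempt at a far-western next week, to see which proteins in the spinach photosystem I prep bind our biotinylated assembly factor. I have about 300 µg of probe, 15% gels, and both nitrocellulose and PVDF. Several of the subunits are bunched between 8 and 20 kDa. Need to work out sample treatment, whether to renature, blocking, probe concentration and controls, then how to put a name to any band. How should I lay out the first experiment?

I'd run replicate strips from one gel, comparing renatured and untreated blots at a single probe concentration. Your 15% gels will do for this, although a 16% Tricine gel with 6 M urea will separate the small subunits better when you come to identify them.

Solubilize in SDS sample buffer with 50 mM DTT for 30 minutes at room temperature, since boiling aggregates PsaA and PsaB. Load about 1 and 3 µg of chlorophyll per strip, and keep lanes for Coomassie staining. Use PVDF, ideally 0.2 µm, and transfer at 100 V for 45 to 60 minutes in cold Towbin buffer with 20% methanol. Put a second membrane behind it to catch small subunits, and image a reversible stain before cutting.

Renature one set through 6, 3, 1 and 0.1 M guanidine HCl in Tris-buffered saline with 10% glycerol and 1 mM DTT, 30 minutes each, then overnight at 4 °C without guanidine. Block both sets for an hour in 3% BSA in TBST, avoiding milk because it contains biotin. Probe overnight at 4 °C at 1 µg/mL, so six 3 mL strips use only 18 µg. Wash four times for five minutes and detect with streptavidin-HRP at about 1:20,000. Chlorophyll can confuse fluorescence detection.

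Include a strip without probe to reveal endogenous biotinylated proteins, and one with an unrelated biotinylated protein, since basic subunits such as PsaD and PsaE can be sticky. Add competition with a 20- to 50-fold excess of unlabeled factor if you have it. Spot on some probe to check detection, plus a known partner if available.

Size alone won't name a band. Cut the matching region from the stained gel for LC-MS/MS, expect several candidates, and confirm them using individual recombinant subunits or pull-downs. If none binds alone, or the band vanishes with better separation, load candidates that touch in the complex together in one lane on the original gel system. Overlapping partners can sometimes reassociate on the membrane into a site that neither has alone, though I don't know whether photosystem I subunits do.

If everything is blank, try 5 µg/mL probe, then blue native PAGE or a pull-down from dodecyl maltoside-solubilized thylakoids, because the binding site may span several subunits.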